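The standard T-maze can miss a real memory deficit. In rats, chemogenetic inhibition of the dorsal subiculum, or of the pathways between the subicular region and anterior thalamus, produces no clear impairment in discrete-trial rewarded alternation. Yet the same rats are impaired when the maze is rotated between sample and choice. If you silence a circuit and the arms stay in place, normal scores can lead you to wrongly dismiss that circuit. Rotation makes the arms' own smell, texture and appearance unreliable, while room landmarks and direction remain valid. Wiping addresses only smell. The likely explanation is that inhibited rats compensate with cues within a stationary maze, although the rotated task may simply be harder. Either way, include rotation from the outset.

1. Use a rotatable cross maze, with one arm blocked to form a T, in a room with visible landmarks.
2. Train each version before testing it. A workable schedule is eight trials daily, with at least 12 days on the standard task and four with rotation. About 10 seconds between sample and choice works for standard trials. Match delay and handling across versions.
3. On rotated trials, start the rat from the south and force it east or west for a reward. Lift it out and turn the maze 90° or 180°, clockwise or counterclockwise, varying both unpredictably.
4. Block the arm now facing north and release the rat from the arm now facing south. Reward the room location opposite the sample, whichever physical arm occupies it.
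5. Test inhibitory-virus and control-virus rats on both versions, under ligand and vehicle. Counterbalance drug order and task order.
6. Test the virus-by-drug interaction in each version, and the three-way interaction with task before calling a deficit specific to rotation. Bayes factors can help separate spared performance from an inconclusive result.

Rotation also detects a deficit when the whole anterior thalamus is inhibited, but scores there are not clearly worse than on the standard task, which may be impaired too. Whether the advantage extends to other circuits, species, silencing methods or permanent lesions is uncertain, so do not assume the standard task is enough for them. Instead, interleave standard and rotated sessions at the same delay in pretrained experimental and control animals. Keep rotation if controls stay well above chance and it enlarges the deficit, and use the standard task alone if it shows the deficit just as clearly.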